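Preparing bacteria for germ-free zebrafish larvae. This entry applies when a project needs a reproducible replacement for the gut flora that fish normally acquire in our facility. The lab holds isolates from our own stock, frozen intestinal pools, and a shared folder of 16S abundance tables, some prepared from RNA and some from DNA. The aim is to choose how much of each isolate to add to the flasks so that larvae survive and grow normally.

Bacterial cells carry very different amounts of rRNA, depending on their identity and growth state. RNA read shares can therefore inflate the leading taxon or change which one leads.

1. Use a DNA table from replicate, bead-beaten pools. This choice matters most, because inocula are mixed by cell number and skewed ratios can make helpful strains worse than none.
2. Divide each selected genus's mean abundance by the selected total. Include more members if the leader ends up far above its observed range, since omissions enlarge its share.
3. Equalize separate cultures by viable count in nutrient-free buffer, so that volume shares equal cell shares. Mix, and base the dose on plate counts of normal feed and rearing water.
4. Compare survival and growth, by flask, with germ-free and natural-community fish. This check is essential because the limited recipe evidence comes from insects and findings vary among labs.
5. Culture survivors' intestines, since the host may not correct an imbalance. If fish fare badly, lower the dominant strain before substituting any.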